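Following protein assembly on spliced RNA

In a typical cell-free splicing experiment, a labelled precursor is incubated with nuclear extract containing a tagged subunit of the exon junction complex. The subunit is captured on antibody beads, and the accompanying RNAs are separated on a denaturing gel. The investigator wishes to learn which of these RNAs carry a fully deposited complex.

Once locked around RNA, eIF4A3–MAGOH–Y14 withstands 1% Empigen BB without crosslinking. Even Y14, which holds RNA through eIF4A3, continues to precipitate spliced mRNA. By contrast, eIF4A3 that has merely joined a splicing complex is stripped away. Gentle buffers preserve both states and can therefore exaggerate deposition.

Divide each reaction, keeping one portion in gentle buffer and adding 1% Empigen to the other during capture and all washes. Do this with each bait. Score an RNA as carrying the complex when both recover it above tag-only background in Empigen.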